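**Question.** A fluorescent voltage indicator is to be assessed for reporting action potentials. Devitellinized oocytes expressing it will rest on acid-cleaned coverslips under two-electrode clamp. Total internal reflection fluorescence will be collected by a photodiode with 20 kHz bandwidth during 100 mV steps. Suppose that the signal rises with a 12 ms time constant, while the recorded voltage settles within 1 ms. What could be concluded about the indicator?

**Model answer.** A slow detector is the obvious suspect, but 20 kHz is ample for following a 12 ms rise.

More troubling is that the stimulus is verified in one place and the response is measured in another, which current reaches only through a confined space. Wherever capacitance lies behind a large resistance, local voltage trails the command, and even an instantaneous reporter looks slow.

Here the light comes solely from membrane sealed against glass, and the resistance is the trapped saline. A 5 nm gap beneath a contact of 200 µm radius would by itself give a charging time near 10 ms. The result would therefore show that the indicator responds to voltage, but its true speed could be much greater. Rejecting it might waste a good probe.

To measure that speed, the membrane must sit on a conductive, water-rich cushion, while staying inside the roughly 100 nm illuminated layer. Merely blocking adhesion adds little clearance. Polyethylenimine of about 750 kDa does serve, a fact that its positive charge would not suggest. Apply it to cleaned glass at about 8.6 mg/mL in saline for 30 minutes, rinse thoroughly and keep it submerged. Time the underside's charging with the fast dye di-8-ANEPPS, on both coated and bare glass, and attribute a rise time to the indicator only if charging is several times quicker. Any submillisecond claim needs cut-open voltage-clamp fluorimetry.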